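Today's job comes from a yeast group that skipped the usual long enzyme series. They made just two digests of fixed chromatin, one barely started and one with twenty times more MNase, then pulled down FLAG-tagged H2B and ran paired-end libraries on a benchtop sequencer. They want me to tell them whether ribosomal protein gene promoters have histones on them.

Two doses will do, since they're over tenfold apart and one is very light. What worries me is fragment length. Any fragile particle there has been chopped below nucleosome size even in the mild sample, so a conventional track would show a hole, and so would an all-sizes track dominated by intact nucleosomes. I'll extract the mild sample's inserts under 140 bp, divide coverage by their own count in millions, and look for promoter peaks. After treating the harsh sample identically, I'll trust only peaks that shrink sharply in it.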